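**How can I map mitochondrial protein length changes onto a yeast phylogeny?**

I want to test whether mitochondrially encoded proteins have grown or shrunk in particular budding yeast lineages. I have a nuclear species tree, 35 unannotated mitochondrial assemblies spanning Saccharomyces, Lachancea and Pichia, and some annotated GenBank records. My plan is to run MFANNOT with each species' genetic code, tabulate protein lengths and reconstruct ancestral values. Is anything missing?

**Accepted answer**

Your annotation step could create the very pattern you are testing for. When given table 3, MFANNOT accepts AUA as a start, and AT-rich upstream DNA supplies plenty of candidates. Species run under that table will tend to acquire false N-terminal extensions. Because genetic codes follow ancestry, the error will resemble lineage-specific growth, with no internal stops to warn you.

Build the dataset this way.

1. Annotate every assembly with `-g 4`, whatever its actual code. This matters most, as it puts all starts on the same footing. Tables 3 and 4 share their stops, so nothing will terminate early as a result.
2. Determine each species' translation code. Saccharomyces uses table 3. For the others, use Codetta or conserved alignment sites, choosing 3 for threonine at CUN and 4 for leucine. Consider a custom table where CUN is reassigned but AUA remains isoleucine, and treat rare codons cautiously.
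3. Extract the exons at the step 1 coordinates, join them in coding order and translate with the chosen code. MFANNOT's own proteins are usable only for table 4 species. Update the table in exported records.
4. Curate the GenBank entries to the same standard, since they may already contain false extensions.
5. Align each protein with curated homologs and confirm that its gene starts with AUG. An overhang beginning at AUA before the conserved methionine is suspect. AUA initiation has not been established in these genes, although direct evidence for an alternative start should take precedence.
6. Correct truncations, readthroughs and intron errors manually. They also distort length and survive the change of table.
7. Tabulate the lengths and run your reconstruction.

The false extensions probably span a few to a few dozen residues, though that is just an estimate from base composition. To measure them in your data, repeat the annotation under table 3 and compare start positions.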